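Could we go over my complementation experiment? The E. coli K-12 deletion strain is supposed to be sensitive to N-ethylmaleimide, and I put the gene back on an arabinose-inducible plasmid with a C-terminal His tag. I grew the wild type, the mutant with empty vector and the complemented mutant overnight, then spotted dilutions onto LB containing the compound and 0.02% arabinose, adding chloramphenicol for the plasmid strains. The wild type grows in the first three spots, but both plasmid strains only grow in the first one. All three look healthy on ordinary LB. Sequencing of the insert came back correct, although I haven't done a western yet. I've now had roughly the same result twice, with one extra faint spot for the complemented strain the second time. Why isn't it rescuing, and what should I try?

The first suspect is the chloramphenicol. Your plasmid strains face it together with NEM, while the wild type faces NEM alone, and the combined stress plus plasmid burden could hide a rescue. Growth on ordinary LB doesn't test that, and you haven't yet shown that the deletion itself causes the sensitivity.

Put the empty vector into the wild type, grow all three strains with chloramphenicol, match their ODs and spot them on the same NEM plate without it. The plasmid should persist well enough for a spot assay. Include the plasmid-free mutant and an arabinose-only control plate. Add fresh NEM to cooled agar and use it that day, as it hydrolyses and reacts with the medium. Try half your dose too, since growth in just the first spot leaves little room to see partial rescue.

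If the mutant is sensitive but still isn't rescued, expression is next. NEM acts quickly, so cells first induced on the plate may die before making the protein. Induce for two hours before spotting, comparing 0.002, 0.02 and 0.2% arabinose, and save pellets for an anti-His western. One faint extra spot is too little to call rescue.

If the protein is there, try an untagged version, ideally with its native promoter on a low-copy plasmid. Should that fail too, suspect polarity or a second mutation, and move the deletion into a clean background by P1 transduction.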